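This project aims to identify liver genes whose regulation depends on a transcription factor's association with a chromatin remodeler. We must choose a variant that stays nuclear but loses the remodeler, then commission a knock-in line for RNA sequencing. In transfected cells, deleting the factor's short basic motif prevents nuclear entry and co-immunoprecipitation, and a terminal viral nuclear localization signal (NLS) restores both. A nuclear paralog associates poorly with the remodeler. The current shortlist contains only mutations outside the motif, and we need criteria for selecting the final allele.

Add substitutions at the native motif's third core position to the shortlist, and test them before ordering the line. The rescue does not justify excluding this region. An added basic signal might replace the deleted motif in binding, even from a distant site, so we could be discarding the very allele we need. Replacing the whole motif with alanines would also block import and leave the same ambiguity.

1. We will align the motif to the four-residue classical monopartite core. Importin depends on the basic first, second and fourth residues and least on the third. If the signal is bipartite or nonclassical, we will first identify its own tolerant positions.

2. We will make two third-position mutants without any extra NLS. One will carry alanine and the other a milder change, borrowing the paralog's residue if it differs.

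3. We will image both and compare their co-immunoprecipitation with wild type and the deletion at similar expression. A mutant that remains nuclear but loses association will advance as a knock-in candidate. This is the deciding criterion, because a mislocalized factor would alter transcription regardless of the remodeler.

4. We will convert each candidate NLS in the paralog into our motif, confirm unchanged localization and test association. A gain will strengthen the case. Failure will not disqualify an allele, since a neighboring folded domain may obstruct access.

5. If both mutants still associate, we will turn to the other candidates, including flanking residues. We will record the motif's binding role as unresolved, because its basic residues could serve both functions.

The evidence behind this precaution is thin. Substitution by an added NLS is an untested explanation, and how often rescue misleads is unknown. Our assays will also establish neither direct contact nor importance in liver, so we will recheck localization and association at endogenous expression in the edited line before sequencing.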